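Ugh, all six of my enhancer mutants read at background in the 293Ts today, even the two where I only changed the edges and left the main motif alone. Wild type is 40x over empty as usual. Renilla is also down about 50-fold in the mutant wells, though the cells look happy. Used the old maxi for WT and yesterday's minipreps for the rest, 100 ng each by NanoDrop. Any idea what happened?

It's almost certainly the minipreps. Renilla dropping 50-fold points to failed transfection in those wells, so today's run tells you nothing about your mutations yet.

- Most likely, carryover of salt, ethanol or endotoxin spoiled the transfection, which can happen with healthy-looking cells. Reprep with a transfection-grade, low-endotoxin kit.
- The NanoDrop may also be counting RNA or other contaminants as plasmid. Too little reporter alone wouldn't explain the Renilla, but RNA can interfere with complex formation. Measure by Qubit and run a nominal 200 ng of each beside the maxi, looking for faint plasmid bands or a low smear.
- If the mutants had a separate master mix, it may have been short of reagent. Use one mix for everything next time.

The quickest test is to transfect the WT maxi alone, a fresh WT miniprep made the same way, and the maxi mixed 1:1 with one mutant prep, keeping total DNA constant. If the mixture loses Renilla too, the miniprep contains an inhibitor. A column cleanup or ethanol precipitation may rescue it if the problem is salt.

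I'd start cultures tonight for all six plus WT and prep them together, moving to endotoxin-free midis if minis fail again. Once Renilla is within about twofold across constructs, you can trust the ratios.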